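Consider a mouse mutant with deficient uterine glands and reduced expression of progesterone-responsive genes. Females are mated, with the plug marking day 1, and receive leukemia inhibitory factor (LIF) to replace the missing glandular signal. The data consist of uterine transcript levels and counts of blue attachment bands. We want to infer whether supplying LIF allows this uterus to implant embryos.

A band forms when a competent blastocyst, LIF and a primed uterus coincide. An absent band therefore cannot distinguish an incapable uterus from an unprepared one.

Priming develops during progesterone exposure and normally suffices by day 4. A weaker response may reach the same state on day 4 + d, where d is the lag. Injected LIF is short-lived, so a day 4 dose can disappear before it is useful. The injection therefore belongs on day 4 + d.

To estimate d, find when mutant Ihh, Hdc and Fst rise, and Ltf falls, to day 4 control levels. If they never do, waiting is unlikely to help. For d = 1, inject 50 µg intraperitoneally on day 5 and count bands on day 6 against vehicle-treated mutants. That value rests on one line and needs measuring in others.

Priming sufficient for attachment may still be insufficient for decidualization. Induced diapause tests this by holding embryos dormant while progesterone continues. Ovariectomize both genotypes on day 4, supply progesterone daily from day 5, activate with estradiol and LIF on day 9, and compare decidua on days 11 and 13.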